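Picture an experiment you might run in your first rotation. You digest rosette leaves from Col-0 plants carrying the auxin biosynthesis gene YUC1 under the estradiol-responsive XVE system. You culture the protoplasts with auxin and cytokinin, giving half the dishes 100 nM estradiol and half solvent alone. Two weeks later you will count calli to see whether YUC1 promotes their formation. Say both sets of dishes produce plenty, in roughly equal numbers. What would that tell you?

Equal counts can come about in two ways: neither set of dishes has gained anything, or both have. Your experiment cannot separate them, because every cell in it comes from the transgenic line.

And for these protoplasts, we know that the solvent dishes are no neutral baseline. XVE-YUC1 cells form callus more often than wild type without any estradiol. Why? Probably the switch leaks a little, and a little extra auxin helps, though the insertion site or some other difference between the lines could also be responsible. They beat wild type at your low dose too. Compare those two improved cultures with each other, and you could write off a helpful gene as inactive.

So prepare wild-type protoplasts on the same day, and give them everything you give the line. Run both untreated, with vehicle, and with 0.1, 1 and 5 micromolar estradiol. Hold DMSO at 0.1 percent in the treated dishes and count on day 14. Expect the line to lead at zero and at the low dose, and to lose that lead at the upper two. When the counts come in, compare the genotypes at every dose, and read the zero pair first.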